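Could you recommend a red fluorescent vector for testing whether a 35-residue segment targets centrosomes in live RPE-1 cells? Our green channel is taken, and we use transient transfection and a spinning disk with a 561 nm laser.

I'd use pmScarlet-I-C1, available from Addgene. It is bright, monomeric and well suited to 561 nm. An mCherry-C1 vector is a dimmer but adequate substitute if you already have one.

- Attach the segment through a flexible linker of about ten residues, and make the opposite orientation too, since a tag can mask something so short.
- Start with 250 to 500 ng per 35 mm dish and image dim cells at 16 to 24 hours, because overexpressed aggregates collect near centrosomes.
- Compare centrosome-to-cytoplasm ratios with the tag alone, using a PACT domain fusion as a positive control.
- Unless your green marker already identifies centrosomes, confirm the spots by fixing and staining for gamma-tubulin. Take stacks at 0.3 to 0.5 µm steps so you don't miss them.
- Before claiming sufficiency, repeat with monomeric superfolder GFP (V206K) in unmarked cells. Weak tag dimerization can help a short segment localize, an apparent problem with mCherry in bacteria that may not apply in human cells.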